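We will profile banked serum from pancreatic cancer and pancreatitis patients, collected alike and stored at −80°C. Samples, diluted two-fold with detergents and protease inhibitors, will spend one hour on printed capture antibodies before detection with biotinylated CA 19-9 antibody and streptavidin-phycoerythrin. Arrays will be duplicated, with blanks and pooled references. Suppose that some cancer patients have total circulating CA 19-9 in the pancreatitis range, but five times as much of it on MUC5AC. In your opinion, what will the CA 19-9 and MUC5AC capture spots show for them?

Your two spots ask different questions of the same serum. The CA 19-9 spot captures carriers of the glycan generally and detects their remaining free epitopes, while the MUC5AC spot selects one carrier and reports the glycan on it. A minor carrier can therefore gain a good deal of CA 19-9 without moving the total much.

One consideration is the use of serum, since clotting releases proteases and platelet contents that EDTA plasma would largely avoid. To erase or invent a fivefold difference, though, this would have to affect the groups very unequally or destroy most of the signal. Your samples were collected alike and kept at −80°C, CA 19-9 is a stable carbohydrate routinely measured in serum, and heavily glycosylated mucins are fairly resistant to proteolysis. Some loss of the protein epitope used for capture is possible, but I would expect it to be modest and shared by both groups. I see no reason to switch to plasma.

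The other consideration is that fluorescence need not be proportional to the amount of glycan. Large mucins bearing many epitopes may be detected especially well on the CA 19-9 spot, and the MUC5AC spot could approach saturation at a two-fold dilution. The first effect would matter only if MUC5AC supplied a large share of the total signal. The second would compress the difference, but would erase it only if the pancreatitis samples already nearly saturated the spot. A short dilution series of your pooled reference and a high sample will establish the usable range.

I expect these patients to overlap with the pancreatitis group on the CA 19-9 capture spots and to be clearly brighter on the MUC5AC spots, approaching fivefold after blank subtraction if the readings are in the linear range. The MUC5AC spot should thus pick out cancers that total CA 19-9 misses.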